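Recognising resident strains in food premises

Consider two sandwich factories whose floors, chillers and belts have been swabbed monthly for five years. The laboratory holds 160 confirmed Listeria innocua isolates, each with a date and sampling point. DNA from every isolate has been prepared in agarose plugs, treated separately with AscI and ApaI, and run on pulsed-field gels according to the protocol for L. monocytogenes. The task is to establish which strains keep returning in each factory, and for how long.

The most important decision is to admit every isolate with an acceptable AscI pattern. Some L. innocua clones are untypeable with ApaI, and they can include the most abundant, longest-established residents. Insisting on two profiles removes such clones whole, making persistence look shorter and the population more diverse. Blocking by DNA methylation is a possible but untested explanation. The evidence comes from few plants, so determine the failure rate locally and treat the repeat limit below as practical advice.

1. Cluster the AscI patterns using Dice similarity, UPGMA and 1.5% position tolerance. Group those that are indistinguishable.

2. Repeat each failed ApaI digest once from a fresh plug, with a control strain known to cut. The XbaI-digested size standard says nothing about ApaI activity. A failed control means the run needs correcting, while failure with both enzymes points to the plug.

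3. If ApaI fails again although the control cuts and the same plug digests with AscI, record "ApaI non-typeable". Retain the isolate and stop repeating.

4. Assign pulsotypes from the AscI pattern together with the ApaI pattern or non-typeable status. Reserve "not tested" for a separate category, and confirm that the software keeps entries without ApaI bands. Label typeable and non-typeable isolates with the same AscI pattern as possibly related.

5. Check non-typeable representatives from different dates and both factories by sequencing, since a common failure does not prove identity. Multilocus sequence typing can support a group but may discriminate less than AscI. Genome sequencing resolves more finely.

6. Within each factory, apply a threshold chosen beforehand, such as recurrence over at least six months. Identify calls based on one enzyme, and allow that repeated introduction also causes recurrence.

Finally, tabulate ApaI failures by type and by run. Those that track a type suggest a strain property, and those that track a run suggest a technical fault. Compare the persistent types with a list made from AscI alone, and account for any that have vanished.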